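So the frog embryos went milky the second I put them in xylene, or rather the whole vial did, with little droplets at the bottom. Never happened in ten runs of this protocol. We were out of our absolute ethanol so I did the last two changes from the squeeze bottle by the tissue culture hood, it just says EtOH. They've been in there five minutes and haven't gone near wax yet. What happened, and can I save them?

That's water coming out of the xylene, and you can very probably save them. A squeeze bottle by a tissue culture hood is almost certainly 70% ethanol for disinfection, so your last two changes partly rehydrated the embryos. Xylene can't mix with that water, hence the milkiness and droplets. Five minutes is unlikely to have done lasting harm.

1. Pipette off the xylene now in the fume hood, including the bottom droplets, without letting the embryos dry.
2. Cover them with absolute ethanol borrowed from another lab, ideally unopened. Anhydrous isopropanol (99% or better) works too. If you can only find 95% ethanol, use two or three changes to remove the xylene and hold them there while you look.
3. Move them to a clean, dry glass vial with a wide pipette and give three changes of the anhydrous alcohol, 10 to 15 minutes each, with gentle rocking.
4. Before committing them, add a few drops of the last wash to a few millilitres of fresh xylene. It should stay clear. The same test on the squeeze bottle should turn cloudy and confirm the cause.
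5. Clear in fresh xylene, trying one embryo first. If there is any haze, give two more alcohol changes. Otherwise use your full usual time, since yolky early embryos tend to cut better with longer clearing, even overnight. Pigmented, yolky embryos may never look fully transparent, so judge mainly by the liquid.
6. Continue into wax as usual, and discard any xylene or alcohol that the wet batch contaminated.

If you can't get dry alcohol today, wash out the xylene with 95%, then store them in 70% in the fridge, where they will keep for days. Restart dehydration from there. Don't push on into wax, which won't infiltrate wet tissue and will leave mushy centres.

This batch may cut a little more brittle than usual. If so, soak the faced blocks on wet ice for 15 minutes before sectioning.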